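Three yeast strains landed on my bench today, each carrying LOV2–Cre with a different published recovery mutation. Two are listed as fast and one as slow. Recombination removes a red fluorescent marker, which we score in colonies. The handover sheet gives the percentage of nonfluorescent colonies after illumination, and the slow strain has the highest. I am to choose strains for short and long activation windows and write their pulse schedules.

That top score could come from cells that lost the marker before the lamp came on. My starting assumption should be that these mutations have raised dark activity, in either kinetic direction, because they often impair caging in a fusion. Every excision during the preculture remains in the count.

I will therefore split each strain and the parent into lit and foil-wrapped cultures, matching growth time and temperature, and keep the plates dark. I will also measure maximum attainable conversion. My table will show the dark fraction in one column and (light − dark)/(maximum − dark) in another, so that normalization cannot hide leak. Only tight, responsive strains will continue.

Nor can I write schedules from the published lifetimes, since a large shift in isolated LOV2 may be slight in Cre. I will compare survivors with the parent at 10- and 60-second periods and 10–50% illumination. A truly fast strain should fall behind only as gaps lengthen.

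Reports on leak are limited and inconsistent, so the wrapped cultures will tell me whether it applies here.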